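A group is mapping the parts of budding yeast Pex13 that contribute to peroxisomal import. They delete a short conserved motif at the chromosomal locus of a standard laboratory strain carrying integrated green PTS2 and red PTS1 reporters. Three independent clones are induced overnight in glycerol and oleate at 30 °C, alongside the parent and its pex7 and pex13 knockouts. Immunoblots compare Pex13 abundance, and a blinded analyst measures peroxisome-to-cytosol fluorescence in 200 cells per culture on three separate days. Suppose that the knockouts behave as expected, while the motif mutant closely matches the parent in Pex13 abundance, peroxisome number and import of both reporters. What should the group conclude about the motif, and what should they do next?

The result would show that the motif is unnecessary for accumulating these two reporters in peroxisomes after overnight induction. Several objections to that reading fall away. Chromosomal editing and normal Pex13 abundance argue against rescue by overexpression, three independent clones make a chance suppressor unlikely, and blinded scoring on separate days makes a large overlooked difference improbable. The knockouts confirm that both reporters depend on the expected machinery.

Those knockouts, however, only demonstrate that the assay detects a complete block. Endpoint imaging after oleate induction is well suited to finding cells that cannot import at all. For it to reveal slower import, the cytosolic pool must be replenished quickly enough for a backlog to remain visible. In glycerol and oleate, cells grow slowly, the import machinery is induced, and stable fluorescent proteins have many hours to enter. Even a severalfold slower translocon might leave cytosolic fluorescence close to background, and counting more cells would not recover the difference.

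Which component might have capacity to spare, and can it be made scarce? Import receptors are reused, so a surplus, topped up by new synthesis, could keep delivering cargo even if each receptor entered or returned poorly. That makes receptor supply one candidate. How large the surplus is cannot be worked out from these facts and has been estimated from only a small set of experiments in yeast: PTS2 import tolerates roughly tenfold less Pex7, and a Pex13 defect that is invisible at native levels can become strong at that lower level.

The group should report that no defect was detected at native receptor levels and leave the motif's role open. Next they should lower Pex7 about tenfold in parent and mutant with a tetracycline-responsive riboswitch and image both reporters again. Immunoblots should confirm similar Pex7 levels, and the repression should be eased if the parent stops importing. Green signal rising in the mutant's cytosol while red stays peroxisomal would show that the motif is needed when Pex7 is limiting.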